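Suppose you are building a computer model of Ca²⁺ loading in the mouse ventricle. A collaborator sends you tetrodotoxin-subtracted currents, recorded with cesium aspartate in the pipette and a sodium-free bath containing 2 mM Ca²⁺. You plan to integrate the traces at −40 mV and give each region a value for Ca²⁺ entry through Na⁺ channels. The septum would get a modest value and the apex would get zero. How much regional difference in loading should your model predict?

Before you fit anything, ask for new recordings with the pipette cesium replaced by N-methyl-D-glucamine, or NMDG⁺, which cannot pass through the channel. Cesium can, and it flows out while calcium flows in. Tetrodotoxin stops both, so your integral is calcium entry minus cesium exit, measured as charge. You would understate septal entry and erase apical entry altogether.

Ask for 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl, with no cesium, potassium or sodium on either side. Your collaborator should hold at −100 mV, step from −90 to −25 mV, and subtract matching sweeps in at least 10 µM tetrodotoxin. Each cell's difference current should be inward and should vanish on holding at −50 mV.

Now you can integrate. Divide the magnitude of the charge by twice the Faraday constant to get moles of calcium, and normalize to capacitance. Expect an apical value below the septal one but above zero. That expectation rests on few cells at room temperature, so fit your own measurements.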